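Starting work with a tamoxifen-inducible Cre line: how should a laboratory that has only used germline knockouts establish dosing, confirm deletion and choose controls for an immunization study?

Run a small pilot first, with about three mice per condition, comparing three and five daily doses of tamoxifen at 75 mg/kg intraperitoneally against oil alone. Dissolve it at 20 mg/ml in corn oil at 37°C, protected from light. Weigh mice daily, and arrange animal protocol approval and bedding handling beforehand. Gavage at 100 to 200 mg/kg is a good alternative that avoids oil in the peritoneum, particularly if you immunize there.

- Measure deletion about a week after the last dose in the cell type you care about. Protein staining is best, backed by genomic qPCR on sorted cells. A Cre reporter can overestimate deletion because loci recombine differently.
- Use tamoxifen-treated Cre-positive mice without floxed alleles to control for Cre toxicity, and treated Cre-negative floxed littermates as your baseline. Oil-treated Cre-positive floxed mice in the pilot reveal leakiness. Match age and sex, and house oil controls separately because tamoxifen transfers between cage mates.
- Choose the lowest regimen giving near-complete deletion, then wait about two weeks before immunizing so that drug effects subside. If Cre is expressed only after activation, as in germinal center drivers, dose after immunization instead.

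Unlike with germline knockouts, you must recheck deletion in the responding cells at the endpoint, since rare escapees can expand and hide a real phenotype.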